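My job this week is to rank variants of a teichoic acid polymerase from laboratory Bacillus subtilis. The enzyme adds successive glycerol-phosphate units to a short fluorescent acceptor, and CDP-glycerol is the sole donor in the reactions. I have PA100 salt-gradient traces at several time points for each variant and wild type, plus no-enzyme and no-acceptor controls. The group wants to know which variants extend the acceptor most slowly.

A hasty verdict would wrongly dismiss these traces as blind to short products and send everything off for gels. That concern applies when an enzyme alternates a neutral sugar with a charged unit. Galactose brings a short acceptor off the column sooner, glycerol-phosphate holds it longer, and five or more repeats can accumulate with hardly any net movement. For such an enzyme I would score extension on 25% polyacrylamide.

My reactions contain only CDP-glycerol, however. Every added residue brings a negative charge, and no neutral sugar is being added to offset it. These homopolymers elute progressively later, so I can analyze the chromatograms in the ordinary way.

1. I'll locate unreacted acceptor in the no-enzyme runs and check that its retention stays steady across the series.
2. I'll use the no-acceptor runs to identify background fluorescence that should be left out of the integration.
3. I'll inspect the wild-type time course to set the product window, making sure the gradient runs long enough to elute the longest chains.
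4. I'll integrate the acceptor and all later tagged products in each trace. Each chain has one tag, so, assuming similar fluorescence per tag, the fraction extended is product area divided by the sum of product and acceptor areas. Roughly constant total area will be my check on that assumption and on recovery.
5. I'll multiply that fraction by the starting acceptor concentration, fit the early linear portion against time, and divide the slope by enzyme concentration.
6. I'll rank the variants by this rate relative to wild type. It measures acceptor use, so I'll note separately how far each product ladder reaches.

Any variant without later peaks will be reported as showing no detectable extension under these conditions. The existing HPLC data are enough for this ranking, and I can start integrating today.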